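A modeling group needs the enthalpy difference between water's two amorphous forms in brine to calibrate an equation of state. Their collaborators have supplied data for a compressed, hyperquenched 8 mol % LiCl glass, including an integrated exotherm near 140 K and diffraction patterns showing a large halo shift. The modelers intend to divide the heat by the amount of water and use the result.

The released heat equals H(dense) − H(expanded), where H is enthalpy. A single glass shedding stored densification also releases heat, so the calibration requires independent evidence of two forms.

Two forms should soften at different temperatures, whereas one relaxing glass softens at the same temperature twice. Therefore, scan pressure-annealed material past the exotherm without crystallizing it, anneal near 128 K, cool and rescan. If the first scan lacks a lower glass transition and both share concentrated brine's large step, treat the heat as relaxation enthalpy. The rescan alone is insufficient. Published evidence is mixed, so verify with diffraction throughout warming.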